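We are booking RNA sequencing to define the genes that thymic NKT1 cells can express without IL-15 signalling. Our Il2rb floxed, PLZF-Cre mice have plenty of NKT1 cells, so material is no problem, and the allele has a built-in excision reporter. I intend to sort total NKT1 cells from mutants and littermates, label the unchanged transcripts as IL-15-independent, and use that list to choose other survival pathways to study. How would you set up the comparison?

First establish whether those cells have lost CD122, because your list depends on it. PLZF-Cre excises this allele gradually and incompletely, and deleted cells keep some surface receptor. An unchanged transcript could come from an escapee or from a cell still responding to IL-15.

Before booking, record the reporter-positive fraction at stages 0 to 3 and in your NKT1 gate. In each, calculate remaining CD122 as (deleted-cell fluorescence − background) / (matched control fluorescence − background). Then stimulate with IL-15 and stain phosphorylated STAT5. Lower Bcl-2 is expected, but it does not prove that signalling has stopped.

Sort deleted and undeleted NKT1 cells separately from each mutant, analyse them as pairs, and include littermate controls. If receptor or signalling remains, describe changed genes as sensitive to partial CD122 loss, and leave unchanged genes unclassified.

Claiming independence requires cells that demonstrably lack the signal. CD4-Cre may provide them, but it needs the same validation and also affects regulatory T cells. Germline knockouts aged four to six weeks are a useful reference, although NKT1 cells will be scarce.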